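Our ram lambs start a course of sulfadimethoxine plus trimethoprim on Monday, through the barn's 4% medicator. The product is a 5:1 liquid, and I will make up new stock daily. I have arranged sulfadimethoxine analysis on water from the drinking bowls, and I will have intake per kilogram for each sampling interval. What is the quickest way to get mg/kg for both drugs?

Get those bowl samples analysed for trimethoprim too. The 5:1 ratio may not survive the medicator and pipes: even with fresh, uniform-looking stock, trimethoprim can be near a twentieth of target when sulfadimethoxine is about right. That figure rests on limited evidence, so it cannot serve as a correction. For each drug, multiply its own measured mg/L by the L/kg drunk in each interval and total the day. Without the second assay, write "not determined" for trimethoprim, and footnote the nominal dose with a warning that actual intake may be far lower.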